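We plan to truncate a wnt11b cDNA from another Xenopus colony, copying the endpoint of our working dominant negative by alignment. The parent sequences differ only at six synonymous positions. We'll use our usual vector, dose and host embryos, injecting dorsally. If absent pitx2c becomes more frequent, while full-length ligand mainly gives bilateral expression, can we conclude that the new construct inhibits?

Copying a boundary onto a new sequence can be risky, because related proteins cut at equivalent places may differ in potency, probably through stability. Human WNT11 cut at the frog position is a weak inhibitor, for instance, and losing 12 more residues helps it while harming the frog version.

For that to happen, however, the proteins have to differ. Your six substitutions change no amino acid, so the embryos will make the very same inhibitor that already works for you. Build the single construct and inject as planned. More embryos lacking pitx2c, set against bilateral expression with full-length ligand, would support inhibition.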